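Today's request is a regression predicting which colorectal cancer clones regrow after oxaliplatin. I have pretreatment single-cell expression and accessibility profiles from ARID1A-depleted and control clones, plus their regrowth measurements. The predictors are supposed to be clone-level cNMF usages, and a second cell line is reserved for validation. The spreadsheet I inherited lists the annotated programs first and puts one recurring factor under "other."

Dropping "other" could remove my only predictor of how much cells differ. Despite absent enrichment and weak coexpression, it could be a variability axis. I'll refit NMF after permuting every gene independently, then ask two questions. Are its top cells less alike than those of null factors? Does its usage track within-clone dispersion more positively? If both hold, survive depth matching and agree with ATAC entropy, it enters the model as variability, without implying that it causes regrowth. In the validation line I'll identify it by those properties, since its genes may change.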